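A hasty reader assumes that two genes correlated in RNA sequencing data must work together. But counts are scaled by each sample's total reads, and many genes don't rise in proportion to that total. Two such genes can correlate through the scaling alone.

Likewise, a cell line can seem unusually open to a virus when entry is divided by that of a control coat protein. The control itself may be doing badly there, probably because its own route is blocked. Both errors come from a divisor that doesn't behave as assumed.

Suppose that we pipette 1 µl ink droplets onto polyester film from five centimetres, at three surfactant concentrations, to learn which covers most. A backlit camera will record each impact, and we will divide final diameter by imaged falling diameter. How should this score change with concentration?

Again, a measured proxy is trusted to mean the same thing in every sample.

| Case | Divisor | Meant to represent | Complication |
|---|---|---|---|
| Genes | Total reads | Each gene's sampling depth | Unequal scaling |
| Virus | Control entry | General susceptibility | Probable selective block |
| Ink | Falling diameter | Liquid delivered | Possible trapped air |

Pipetted herbicide droplets can contain bubbles, more often with more surfactant. If ink does too, the score could level off or drop even where coverage improves, favouring too weak a formulation. That remains to be checked, so the score's trend can't be promised.

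Compare the inks by directly measured wetted area at equal liquid volume. Take any normalising diameter from that volume, which means 1.24 mm for 1 µl. Inspect the falling droplets for bubbles and plot their diameters against concentration. If air is responsible, bubbly droplets should exceed 1.24 mm while clear ones match it.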